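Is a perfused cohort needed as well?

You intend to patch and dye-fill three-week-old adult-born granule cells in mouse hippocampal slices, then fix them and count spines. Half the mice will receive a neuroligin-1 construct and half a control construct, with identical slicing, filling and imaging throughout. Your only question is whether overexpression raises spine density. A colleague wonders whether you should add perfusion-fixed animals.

Filled granule cells of this age show a little over half the spine density seen after perfusion fixation. That causes trouble when a density or an absolute difference is carried from one preparation to the other.

Your question concerns only whether density rises, and both groups are filled alike. Neuroligin-1 produces a similar proportional increase in either preparation, and ordinary filled-cell counts detect it against filled controls. Skip the extra cohort, compare the two groups as usual, and report their ratio with the uncorrected filled-cell densities.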